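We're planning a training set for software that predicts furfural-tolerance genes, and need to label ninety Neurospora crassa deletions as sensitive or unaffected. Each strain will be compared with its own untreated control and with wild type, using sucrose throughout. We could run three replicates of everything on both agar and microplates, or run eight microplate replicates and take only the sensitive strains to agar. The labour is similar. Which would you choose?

People often fear that slow growers will be mistaken for sensitive strains, but your untreated controls allow you to correct for that. The more important point is that your negatives are themselves data, and under one option they would all rest on a single kind of measurement.

Replication reduces random error. It does nothing for a difference that the assay doesn't display, and merely makes the wrong label look more certain.

With eight microplate replicates, your "sensitive" class would be well verified, while your "unaffected" class could contain real tolerance genes. The software would then be taught to overlook them. Neurospora has aldehyde dehydrogenase and transporter deletions that are clearly impaired on furfural agar but show no extra lag or inhibition in wells. Early absorbance may say more about germination than about sustained extension, although the cause hasn't been established. With so few known cases, I can't estimate how many labels would be wrong.

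Take the first option, and never assign "unaffected" from optical density alone. Choose a moderate and a strong dose for each format from a wild-type series of 0, 15, 30 and 60 mM. On agar, wait out the initial stall, which can last 40 hours, and fit the extension rate over the following days. Store that rate, the agar delay, the liquid lag and the endpoint inhibition as separate columns, adding four- and six-hour germination counts for the hits. Label a strain sensitive if any measure in either format reproducibly falls outside wild-type variation in that direction.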